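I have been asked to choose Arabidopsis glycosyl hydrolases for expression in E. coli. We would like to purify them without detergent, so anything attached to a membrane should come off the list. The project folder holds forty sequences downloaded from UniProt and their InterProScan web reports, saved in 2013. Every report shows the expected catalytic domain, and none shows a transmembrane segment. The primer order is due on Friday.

My first impulse is to pass all forty as soluble. But around 2013, that website could silently omit transmembrane predictions for exact UniProt matches, reportedly over licensing, and changing one residue brought them back. My sequences came straight from UniProt, so these blanks tell me nothing. I will mark them undetermined and run TMHMM and SignalP directly on the originals before ordering primers. Only complete sequences with no predicted anchor stay. The omission's frequency is unknown, but I can test today's service with a known UniProt membrane protein, both unchanged and altered.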